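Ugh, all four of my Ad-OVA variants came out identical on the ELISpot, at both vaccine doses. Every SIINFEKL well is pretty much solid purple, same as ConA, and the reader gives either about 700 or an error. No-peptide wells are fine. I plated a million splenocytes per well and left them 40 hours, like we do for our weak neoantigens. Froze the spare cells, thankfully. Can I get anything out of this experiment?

Yes, the frozen cells should rescue it. Your wells are saturated, so the variants may well differ: 700 is just where the reader stops resolving spots. Ad-OVA can give thousands of SIINFEKL responders per million splenocytes. This plate shows that all four primed strongly, but recounting won't rank them.

Thaw the cells, using DNase if they clump, rest them for a few hours and count viable cells. Plate 100,000, 30,000 and 10,000 per well in triplicate with 1 µg/ml peptide for 18 to 20 hours, plus no-peptide and ConA controls. Top up to about 200,000 cells with naive splenocytes if you have them, so presentation doesn't fall off in the sparse wells. Watch the development and stop as soon as the spots are distinct.

Aim for roughly 30 to 250 spots per well, and express results per million immune splenocytes. If vials are scarce, pilot one high-dose sample first. Run the groups together and compare only thawed with thawed.

With responses this large, H-2Kb/SIINFEKL tetramer staining or a five-hour intracellular IFN-γ assay with brefeldin A is just as good, and avoids the counting ceiling. If the variants still match at both doses once you're in range, they may really be similar in this vector, though I'd try tenfold and hundredfold less vaccine before concluding that. Even then, each transduced cell may make enough antigen to hide a difference, so if the designs are meant for use beyond adenovirus, compare them in a weaker format, such as low-dose mRNA, before dropping any.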